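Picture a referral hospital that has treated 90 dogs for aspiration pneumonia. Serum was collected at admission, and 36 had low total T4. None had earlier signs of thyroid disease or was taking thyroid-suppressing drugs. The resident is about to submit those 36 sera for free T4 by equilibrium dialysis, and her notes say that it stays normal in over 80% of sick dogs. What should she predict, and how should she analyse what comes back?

Results like these arise because illness lowers total T4 in dogs with healthy thyroids, and it can pull free T4 down too. Dogs whose total T4 stays normal almost always keep a normal free T4. They help to make up that reassuring 80%, and she has excluded every one of them.

So her most useful move is to ask the laboratory for its figures in euthyroid dogs with low total T4 and similarly severe illness, obtained with the same kit and reference interval. Without those, she should predict a range, from roughly 40% to over 95% normal. Findings are mixed, nobody has isolated why, and even the same sera can be classified very differently under different measurement conditions. The range rests on limited evidence and may not suit mild illness or sighthounds, so she should check it with a pilot, keeping to one laboratory and one thaw.

Suppose the laboratory has only pooled figures. She can approximate the normal proportion as p = 1 − f/t, where f is the fraction with low free T4 and t the fraction with low total T4. If f were 0.16 and t were 0.40, p would be 60%, although 84% of all dogs tested normal. This assumes that low free T4 occurs only alongside low total T4 and that high values are rare.

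Next, she must confirm euthyroidism independently, because two low hormone results during pneumonia do not establish hypothyroidism. She should look for normalisation after recovery, two to four weeks after discharge. Among confirmed dogs, she counts one admission sample each and reports the normal proportion with an exact binomial interval.

She should also multiply the lower reference limit by the assay's coefficient of variation there. Smaller shortfalls than that, around 1 pmol/L, are borderline.

Finally, if she adds chemiluminescence, she should test the same aliquot and report classification agreement with Bland-Altman limits. Methods can agree on average yet disagree about individual dogs, and dialysis is not automatically right.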